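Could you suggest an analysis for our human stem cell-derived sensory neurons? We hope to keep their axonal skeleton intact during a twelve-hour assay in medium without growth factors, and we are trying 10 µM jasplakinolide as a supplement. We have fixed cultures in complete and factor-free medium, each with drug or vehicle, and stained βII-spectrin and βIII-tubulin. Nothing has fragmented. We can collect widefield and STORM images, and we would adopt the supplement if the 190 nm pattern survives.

Make your decision on spectrin coverage as well as pattern. In mouse sensory axons, that dose preserves periodicity in most places but strips spectrin from some stretches. Early NGF withdrawal instead disorders spectrin without reducing coverage. A good repeat could therefore conceal damage from your supplement. The evidence comes from one culture system and dose, so your cells need their own check.

1. Keep all four groups, with matched exposure times. Drug versus vehicle in complete medium will reveal what the supplement does by itself.

2. Select thin, unbundled axons using only tubulin, and retain them whatever their spectrin looks like.

3. Begin distally, stopping 40 µm short of the tip. Healthy dorsal root ganglion axons appear less periodic near their cell bodies, so establish a suitable zone in your healthy controls.

4. Register and binarize the widefield channels, thin tubulin to unbroken centerlines, and disregard spectrin outside axons. Calculate occupancy = spectrin-positive centerline length / total centerline length. Use one threshold based on background staining, and verify that shifting it preserves the group ranking.

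5. Inspect each gap to confirm that tubulin runs through it and is in focus.

6. Bin STORM localizations at 10 nm along the axon, autocorrelate consecutive 1,900 nm segments, and average the curves per axon. Subtract the trough near 95 nm from the peak near 190 nm to obtain amplitude. Run this with and without empty segments, and state which version you report.

7. Read the measures together. Reduced amplitude with normal occupancy means that spectrin has disassembled in place. Normal amplitude with reduced occupancy means that the surviving lattice is ordered but incomplete.

If gaps appear, titrate against both measures before adopting the supplement. A 1 µM dose can block withdrawal-induced c-Jun phosphorylation, but it has not been shown to avoid gaps.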